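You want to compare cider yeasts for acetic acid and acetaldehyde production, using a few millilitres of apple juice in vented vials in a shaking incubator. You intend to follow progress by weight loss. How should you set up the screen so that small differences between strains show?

Test agitation and fill first. With Saccharomyces cerevisiae in white grape must in needle-vented 10 mL vials, static 5 mL repeats better than shaken, while shaken 3 mL gives excessive acetic acid and acetaldehyde despite normal mean CO2 curves. Labs' results vary, and in cider this is a risk to check.

Run one strain at 5 mL static, 5 mL shaken and any smaller planned fill, using six 10 mL vials each. Drop conditions giving concentrations far above ordinary cider's. Choose static if both its standard deviations and coefficients of variation are clearly lower.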